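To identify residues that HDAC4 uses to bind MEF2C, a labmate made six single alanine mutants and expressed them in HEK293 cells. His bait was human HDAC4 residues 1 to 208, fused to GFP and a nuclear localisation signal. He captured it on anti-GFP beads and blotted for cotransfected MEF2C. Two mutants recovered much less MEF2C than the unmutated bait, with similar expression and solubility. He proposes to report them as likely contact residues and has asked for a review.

His reading is reasonable, and the ordinary controls will serve.

Alanine mapping in cells can mislead when a substitution increases phosphorylation at a distant inhibitory site, so that binding falls because the protein has been switched off. That possibility calls for testing each mutant with the site both intact and unphosphorylatable. In full-length HDAC4, the sites to consider would be S246, S467 and S632, whose phosphorylation recruits 14-3-3 proteins and keeps HDAC4 in the cytoplasm, away from MEF2. His bait ends at residue 208 and contains none of them. He therefore needs neither a second mutant background nor blots for those sites.

He should finish the work as follows.

1. Run the unmutated fragment and all six mutants together in independent transfections, including nuclear GFP alone to show background binding.
2. Blot inputs and precipitates for bait and MEF2C, keeping exposures within the linear range and checking that MEF2C input is comparable.
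3. Subtract background, divide precipitated MEF2C by precipitated bait, and express each ratio relative to the unmutated fragment.
4. Check that the two defective mutants retain their structure, for example by comparing purified fragments by circular dichroism. Solubility alone does not establish proper folding.
5. If another partner of this fragment is available, test it to see whether the defect is selective for MEF2C.

If the losses are reproducible and the structure is preserved, he can report that both residues are needed for efficient MEF2C binding by this fragment, consistent with their forming contacts. Co-immunoprecipitation alone does not prove direct contact, and any claim about transcription would need a separate assay.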